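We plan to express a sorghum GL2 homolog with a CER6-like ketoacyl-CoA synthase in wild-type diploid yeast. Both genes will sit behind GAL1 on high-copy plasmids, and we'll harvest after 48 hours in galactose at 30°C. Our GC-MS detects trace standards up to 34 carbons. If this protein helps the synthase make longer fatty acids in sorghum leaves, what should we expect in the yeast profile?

The usual fear is that scarce, heavy products will escape detection, but your standards cover that.

I would think harder about measuring the limit of an activity in a borrowed cell, grown in just one way. What you see then reflects the proteins, the host and the culture together. A new product shows what is possible, whereas a missing one can't tell you which of the three set the limit.

Your limit is the longest chain, and your one way of growing is two days of galactose induction. Under that regime, maize pairs roughly double the very long chain fatty acids but stop at 28:0, where yeast stops anyway. Sorghum is a close relative, so I suspect you may see the same, although galactose does work for Arabidopsis pairs. You could then describe a protein that extends chains as one that only raises output.

The expression regime can decide between those descriptions: the same maize pairs make 30:0 from the constitutive GPD promoter after 72 hours in glucose. Nobody knows whether promoter, sugar or time is responsible, so adopt all three. Keep your diploid and high-copy plasmids, move both genes behind GPD, and grow in selective glucose medium at 30°C for 72 hours, beside empty-vector and both single-gene controls. Score amount and length separately. Extension should appear as a longer product that every control lacks, which you should confirm in a second diploid. If none appears, call the ceiling provisional until you have tried other regimes and hosts.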